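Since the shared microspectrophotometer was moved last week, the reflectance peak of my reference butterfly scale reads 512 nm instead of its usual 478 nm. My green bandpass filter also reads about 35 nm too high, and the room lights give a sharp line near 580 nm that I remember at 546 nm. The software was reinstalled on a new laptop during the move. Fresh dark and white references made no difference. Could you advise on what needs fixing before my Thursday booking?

The wavelength calibration is wrong, most likely because the reinstall loaded default or incorrect coefficients. Your 546 nm mercury line cannot move, and all three readings are about 34 nm high. Dark and white references only correct intensity.

- Ask the instrument manager to save the current settings, then restore the coefficients for that serial number from the old laptop, calibration certificate or manufacturer.
- Check the fluorescent room lights at 435.8 and 546.1 nm, aiming for agreement within about 1 nm.
- If the correct coefficients don't help, the move may have shifted the optics. Recalibrate with a mercury-argon lamp, or arrange a service. Don't simply subtract 34 nm, as the error may vary with wavelength.

Before Thursday, take fresh references, confirm your scale reads 478 nm and warn anyone who has measured since the move.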